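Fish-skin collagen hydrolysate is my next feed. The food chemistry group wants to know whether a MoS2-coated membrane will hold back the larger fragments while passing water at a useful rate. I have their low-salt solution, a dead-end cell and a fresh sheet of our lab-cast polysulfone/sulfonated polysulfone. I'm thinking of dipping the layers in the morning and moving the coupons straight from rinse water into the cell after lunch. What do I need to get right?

The move from rinse to cell needs changing most. Staying wet appeals to me because it avoids restacked sheets and collapsed pores, but a never-dried MoS2 multilayer on this support can partly peel off in water and float away. I could then blame poor retention on the coating when the fragments were really passing through bare patches. Brief drying largely prevents visible peeling.

For the polycation I'll take PrGO, which is reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). It needs drying just as the free polymer does, but loses about 20% of its permeability instead of about 40%. It also swells less and gives a lower molecular weight cutoff, which suits this job.

My sequence will be as follows.

1. I'll presonicate the PrGO and MoS2 dispersions, each at 0.5 g/L and about pH 7.
2. I'll soak the negatively charged support in PrGO for 15 minutes and rinse with water, then soak it in MoS2 for 15 minutes and rinse again.
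3. I'll repeat this to nine bilayers. I won't pile on more for retention, since delamination starts beyond about twelve.
4. I'll dry the finished coupons at 60 °C for 10 minutes, stopping short of fully dehydrating the support to guard against pore collapse. Bare coupons go in too, because they also lose permeability and I need a fair reference.
5. I'll immerse the coupons and look for detached film.
6. I'll precompress at 60 psi and measure water permeability at 40 psi. High flux alone won't show that the coating is intact, so I'll also measure rejection of 3350 Da polyethylene glycol at 300 mg/L before running the hydrolysate.

The soaks alone take four and a half hours, so I'll start early and book the 60 °C oven for the ten minutes after the last rinse.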